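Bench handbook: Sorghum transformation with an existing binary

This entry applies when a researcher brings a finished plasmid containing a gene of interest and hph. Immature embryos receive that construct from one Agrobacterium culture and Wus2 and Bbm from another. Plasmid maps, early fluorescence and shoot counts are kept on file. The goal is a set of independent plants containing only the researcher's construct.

1. **Confirm that PLTP drives both Wus2 and Bbm.** WUS must stimulate nearby trait-only cells, so it needs strong expression. Weak Axig1:Wus2, though adequate in single vectors, may yield nothing. Evidence is limited, and a parallel comparison can check it.
2. **Allow about twenty embryos per required event.** This assumes a 10% yield with a twofold margin. Update it from early batches.
3. **Mix trait and morphogene cultures 9:1** to favour trait-only cells. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid, at OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
4. **Infect 1.5–2 mm embryos for five minutes,** including single-culture controls. Co-cultivate for seven dark days at 24°C and rest for seven more.
5. **Select shoots on 20 mg/L hygromycin,** then root without it. If fluorescent embryos give no trait-bearing shoots, revisit step 1 before scaling up.
6. **Genotype for trait, marker and morphogenes,** because escapes and carriers must be discarded.
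7. **Compare siblings by adaptor-ligation PCR of junctions,** with a wild-type control, since several plants may represent one event.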